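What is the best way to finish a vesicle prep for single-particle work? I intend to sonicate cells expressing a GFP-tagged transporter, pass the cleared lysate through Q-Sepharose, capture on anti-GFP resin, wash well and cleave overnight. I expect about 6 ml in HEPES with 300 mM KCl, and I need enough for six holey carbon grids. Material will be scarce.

Best answer: You are picking out something big by its tag, with no later selection for being big. Small hangers-on can survive that kind of purification, and in transmission imaging they may lower contrast collectively while remaining invisible one by one.

In your tube the candidates are residual proteins, fragments and the cleavage enzyme. A spin concentrator will keep whichever of them exceed its cutoff. Going straight to grids could therefore save material and still leave you with data too noisy to process.

Well-washed vesicles can still image badly, and the step to add is gel filtration. Don't be put off because they run in the void. Contrast and distribution can improve greatly with no fractionation of the vesicles, probably because the background enters the beads and comes off later.

Take the eluate down to 0.5 ml, clear it at 10,000g for 2 minutes, and run it cold on Superose 6 Increase 10/300 in the same buffer. Pool the peak near 8.5–9 ml, checking later fractions for very small vesicles if recovery is poor. Concentrate to roughly 30 µl and freeze at once, using 2.5 µl per grid.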